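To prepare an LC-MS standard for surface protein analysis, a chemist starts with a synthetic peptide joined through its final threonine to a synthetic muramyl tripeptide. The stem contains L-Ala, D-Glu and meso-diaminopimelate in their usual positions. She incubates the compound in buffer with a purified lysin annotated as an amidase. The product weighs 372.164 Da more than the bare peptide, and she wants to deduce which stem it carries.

The added mass is the sum of Ala (71.0371), Glu (129.0426) and meso-diaminopimelate (172.0848). In digests of intact cells this sum is ambiguous, because the lysin or cellular hydrolases may remove L-Ala from a tetrapeptide, leaving an isomer that ends in D-Ala.

Her synthetic starting material, however, never had a fourth residue. Its stem's only alanine occupies position 1, and removing it would leave 301.127 Da. The product therefore retains L-Ala and has lost only the sugar. She should assign the ordinary amidase product, a tripeptide beginning with L-Ala.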